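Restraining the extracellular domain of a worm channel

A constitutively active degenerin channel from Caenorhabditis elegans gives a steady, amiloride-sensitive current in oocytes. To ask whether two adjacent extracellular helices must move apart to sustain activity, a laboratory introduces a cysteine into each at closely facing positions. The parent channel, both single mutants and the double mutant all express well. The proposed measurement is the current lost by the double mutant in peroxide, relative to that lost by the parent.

This comparison can overstate the effect of restraint. Peroxide may strongly inhibit a channel through one unpaired engineered cysteine, causing a loss that DTT cannot restore and the parent cannot reveal. Brief exposure to dilute copper can link a pair while sparing the controls.

Treat all four constructs as follows.

1. Check for existing bonds with 10 mM DTT for two to five minutes. An already bonded pair needs reduction and washing before oxidation.
2. On fresh cells, starting with the parent, apply 1 µM copper sulfate for about 40 seconds.
3. Wash, then apply 10 mM DTT for one minute. Look for a change unique to the double mutant that outlasts washing and reverses with DTT.
4. On separate cells, apply 0.045% peroxide for three minutes, wash for one, and apply DTT for two.

Use whichever reagent disturbs the controls least. With R as the fraction of amiloride-sensitive current remaining, whole-cell inhibition from linking is approximately 1 − (R_double × R_parent) / (R_single1 × R_single2).

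The copper conditions derive from one mouse ENaC pair, and sensitivity varies between species, so the parent check is essential.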